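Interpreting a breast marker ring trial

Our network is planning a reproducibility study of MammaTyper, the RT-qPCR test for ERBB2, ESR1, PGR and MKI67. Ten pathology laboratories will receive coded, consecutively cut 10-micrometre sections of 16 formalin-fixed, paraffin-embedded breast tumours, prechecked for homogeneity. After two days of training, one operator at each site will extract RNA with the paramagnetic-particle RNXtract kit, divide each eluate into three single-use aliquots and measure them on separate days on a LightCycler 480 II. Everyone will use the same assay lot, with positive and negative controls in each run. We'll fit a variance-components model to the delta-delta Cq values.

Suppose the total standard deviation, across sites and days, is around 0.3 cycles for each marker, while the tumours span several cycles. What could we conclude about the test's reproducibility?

The first thing I'd consider is whether local extraction adds scatter or site bias. Yields will certainly differ, but normalising to reference genes from the same eluate removes most of that. Differences in fragmentation or inhibition could survive if they affected targets and references unequally, although short amplicons, shared blocks and a common kit should keep them small. More importantly, any such effect is already inside your 0.3 cycles, because each site extracts its own RNA. It can't be a larger, hidden source of disagreement among these laboratories.

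There is a limit to how you can divide that variance. With one extraction per tumour at each site, the three aliquots measure day-to-day RT-qPCR variation, while extraction and section differences fall into the site and site-by-tumour terms. That affects how you label the components but leaves the total valid.

I'd also separate precision from agreement on positive or negative calls. A standard deviation of 0.3 cycles corresponds to roughly 23% in relative expression, and two single measurements from different sites should agree within about 0.8 cycles 95% of the time. That is small against a range of several cycles, but tumours within roughly 0.6 cycles of a cutoff will sometimes change category. This is most likely for MKI67, whose values tend to form a continuum around the threshold.

You could conclude that the test is highly reproducible across trained laboratories, from extraction through to the normalised result. If the between-tumour standard deviation were 1.5 to 2 cycles, for example, the intraclass correlation would be about 0.96 to 0.98. Report the absolute standard deviations and call agreement alongside that, and state that the result applies to one assay lot, this instrument model and homogeneous, centrally cut material.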